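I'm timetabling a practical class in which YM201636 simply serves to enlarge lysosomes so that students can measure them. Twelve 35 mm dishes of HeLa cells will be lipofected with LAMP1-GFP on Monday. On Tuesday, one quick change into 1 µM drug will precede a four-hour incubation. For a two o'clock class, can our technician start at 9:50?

Those ten minutes assume that a single change clears away Monday's work. It actually leaves a film of old liquid, and whatever is in that film gets a chance to interfere with the next addition.

Your film contains transfection reagent, in whose presence YM201636 can readily precipitate. This is a bench observation with no established explanation, but it means that students could get smaller lysosomes than intended, differing from bench to bench. A lunchtime glance for vacuoles could miss the shortfall, because mild ones form at just 100 nM.

Have the technician start at about 9:15, with at least 8 mL of warm complete medium per dish. Each dish needs three or more drug-free washes of about 2 mL, despite the overnight wait. Add drug in fresh medium at ten, and check for crystals then and before class. Rehearse beforehand, so that you can allow time for further washes if crystals appear.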